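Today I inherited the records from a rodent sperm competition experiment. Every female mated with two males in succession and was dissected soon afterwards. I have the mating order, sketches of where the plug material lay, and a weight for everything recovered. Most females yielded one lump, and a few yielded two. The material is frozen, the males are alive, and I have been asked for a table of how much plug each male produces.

The usual move would be to give the cervical lump to male one and the rear lump to male two, but that assumes plugs break where ejaculates meet. In bank voles, the cervical lump can hold both males' protein. I would be crediting some of male two's output to male one, and no weighing would tell me how much, or how much of the first plug had fallen out.

So I will list each piece's position and mass, plus the total. Wherever mixing is known or suspected, including these two-lump cases, both males get a missing value. I will drop those matings from individual mass analyses and say how many I dropped. They can stay in the retention analysis, marked unconfirmed where we only looked.

My table really needs single matings, after at least a week's rest for each male. Failing that, I can use seminal vesicle mass, provided I first show that it tracks single-male plug mass in our animals.

What about the intact plugs? They are probably male two's, though plugs can fuse. Confirming origin would take new matings with labelled animals. I would feed one male a diet with half its lysine labelled with carbon-13 for at least 40 days, and his rival the matching unlabelled food. I would sample both ends of intact plugs and both halves of every separate piece, digest with trypsin, and run mass spectrometry.

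Next I would pick an abundant plug peptide with one lysine, present in all samples. Its heavy and light peak areas give the labelled male's share as H / [r(H + L)], where r is his own heavy fraction. Single matings should put r near 0.5, and other plug peptides should give similar shares.

I must not multiply a local share by the whole mass, because composition can vary along the plug. Nor can I borrow a correction factor, since the vole evidence is slim and supplies none. Only plugs known to have one source get assigned directly.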